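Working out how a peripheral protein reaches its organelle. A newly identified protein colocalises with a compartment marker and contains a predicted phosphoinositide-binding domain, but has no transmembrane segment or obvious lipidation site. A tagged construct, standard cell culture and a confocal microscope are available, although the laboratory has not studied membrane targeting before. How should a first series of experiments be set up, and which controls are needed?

Test whether the domain is necessary, whether it is sufficient, and whether targeting needs the lipid.

1. Confirm localisation in live, dimly expressing cells, tagging each end in turn, with the tag alone as a control.

2. Compare full-length protein, the isolated domain, a domain deletion and single basic-pocket point mutants. Blot to check they are intact. If the domain is cytosolic, try a tandem copy. Pocket residues sometimes support protein association instead, so test each mutant for liposome binding and co-immunoprecipitation with any candidate partners before blaming lipids for lost localisation.

3. Deplete the compartment's likely lipid, for example endosomal PI3P with 1 µM VPS34-IN1 for an hour. Include vehicle, a lipid biosensor to confirm depletion, and a lipid-independent organelle marker.

Quantify organelle-to-cytosol intensity across three independent experiments. Loss after both a lipid-selective mutation and depletion supports lipid targeting, which liposome binding can confirm as direct. Persistence suggests a partner, often a Rab or Arf, and partial loss may mean both contribute.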